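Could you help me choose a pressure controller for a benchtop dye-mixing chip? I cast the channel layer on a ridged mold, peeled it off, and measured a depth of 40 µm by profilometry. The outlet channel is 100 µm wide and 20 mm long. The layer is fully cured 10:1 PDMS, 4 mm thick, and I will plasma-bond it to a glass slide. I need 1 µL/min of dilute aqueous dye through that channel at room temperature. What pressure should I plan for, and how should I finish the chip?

Use your measured 40 µm and finish the chip in the standard way.

A depth measured before sealing becomes misleading when sealing softens the walls. Cast poly(vinyl acetate)/cellulose nanocrystal films, for example, keep only a quarter to a half of their depth after soaking and thermal bonding, so they need heat-pressing on the mold before release. Your layer is thick, crosslinked PDMS. It takes up very little water, and plasma bonding joins the surfaces without softening the bulk. Your channel proportions are also well within the usual stable range, so you need no pressing or narrowing.

1. Punch the ports, remove dust from the PDMS with tape, and clean and dry the slide.
2. Treat both surfaces with your instrument's established plasma recipe. Bring them together promptly with light contact, and let the bond develop before connecting tubing.
3. Calculate the pressure drop from ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)]. Here the viscosity μ is 0.001 Pa·s, the length L is 0.02 m, the flow Q is 1.67 × 10⁻¹¹ m³/s, the width w is 100 × 10⁻⁶ m and the height h is 40 × 10⁻⁶ m. This gives about 0.84 kPa, or 8.4 mbar.
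4. Add the drops across the inlet channels and tubing. Choose a controller that regulates finely around that total, and keep the reservoir level with the outlet, since 10 cm of water contributes about 1 kPa.
5. Submerge the chip and gently push air through it. Bubbles should leave only at the outlet.
6. Prime with water, clear any trapped air, and weigh the output over a timed interval in a covered tube. An hour should give about 60 mg. Trim the pressure to reach that rate.

At such a low pressure the PDMS will barely deform, so the calculation is a sound starting point.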